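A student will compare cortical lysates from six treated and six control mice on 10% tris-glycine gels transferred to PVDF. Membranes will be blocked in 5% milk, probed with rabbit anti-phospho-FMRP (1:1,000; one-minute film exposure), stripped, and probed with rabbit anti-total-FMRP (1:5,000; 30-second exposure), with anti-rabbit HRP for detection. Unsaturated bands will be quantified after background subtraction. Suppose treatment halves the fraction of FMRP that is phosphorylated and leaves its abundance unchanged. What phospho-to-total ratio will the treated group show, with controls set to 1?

The first probing should give treated bands half the intensity of control bands for the same amount of FMRP. Antibody dilution, affinity and exposure time scale both groups alike, so they cancel when you set the controls to 1. The same goes for any uniform protein loss during stripping.

What would not cancel is phospho-antibody surviving the strip. Both primaries are rabbit and mark the same band, so the second detection would add leftover phospho signal to the total. Controls would gain more than treated samples, pulling the ratio towards 1. If the carryover in controls is a fraction c of the true total signal, the treated ratio becomes 0.5 × (1 + c)/(1 + 0.5c). To reach even 0.6, carryover would have to be half as strong as the true total signal.

Your exposures give a rough sense of its likely size. Assuming both films have broadly comparable band densities, the phospho signal is about half as bright as the total signal, since it needs twice the exposure. Its fivefold lower dilution does not imply a stronger band, as that is already reflected in the exposure required. If 10 to 20% survived stripping, c would be roughly 0.05 to 0.1, giving a ratio of 0.51 to 0.52. On the same assumption, even a completely failed strip would give only about 0.6. Serious flattening would need both poor stripping and a phospho signal much brighter than the total, which these conditions do not suggest.

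You should expect the treated group to show a phospho-to-total ratio of about 0.5, with any upward bias from carryover likely smaller than ordinary blot-to-blot variation.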